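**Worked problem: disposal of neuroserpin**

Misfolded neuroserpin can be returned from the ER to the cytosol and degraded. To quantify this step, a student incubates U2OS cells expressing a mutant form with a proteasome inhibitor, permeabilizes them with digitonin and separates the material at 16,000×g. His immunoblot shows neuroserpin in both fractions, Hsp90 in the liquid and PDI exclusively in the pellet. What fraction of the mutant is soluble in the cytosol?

These data supply only an upper bound on the free neuroserpin extracted. PDI reports ER rupture, but it can miss ER-to-Golgi vesicles, which stay in the liquid at this speed and make their cargo look cytosolic.

The essential remedy is a further spin. Retain the first pellet and a sample of supernatant, and centrifuge the balance at 100,000×g for 30 minutes at 4°C. Blot everything. The cleared liquid should keep Hsp90 and have no PDI, BiP or ERGIC-53.

Next, expose each supernatant to trypsin, starting at 0.3 mg/ml for an hour at 4°C, with and without Triton X-100. Free protein is digested either way, whereas enclosed protein requires detergent. With signals scaled to equal cell numbers, calculate:

Soluble cytosolic fraction = cleared supernatant / (cleared supernatant + first pellet + second pellet).

The correction may be slight or may remove the whole signal. Evidence on its size is limited, so measure it for each substrate. The formula excludes sedimented cytosolic aggregates, and here it describes accumulation under inhibition. Claiming retrotranslocation also requires proof of earlier ER entry, such as glycan addition and removal.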